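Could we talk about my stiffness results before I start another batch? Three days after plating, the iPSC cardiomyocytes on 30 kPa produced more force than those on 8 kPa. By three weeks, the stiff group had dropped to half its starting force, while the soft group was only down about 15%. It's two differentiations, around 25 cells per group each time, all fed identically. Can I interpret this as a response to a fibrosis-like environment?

It's consistent with that, but for now I'd describe it as a greater decline in force on a substrate of fibrosis-like stiffness. Your 30 kPa gels model one feature of fibrosis, and two differentiations make the result preliminary.

Sustained load may well be disrupting the myofibrils. The main alternative is that the coating or adhesion deteriorates differently on the two gels. Selective loss could also do it, if the strongest cells pull off the stiff gels. Medium may contribute even with identical feeding, since single cells in standard glucose medium can weaken over weeks, especially on stiff gels. Finally, bead movements are smaller at 30 kPa, so weakening cells may approach your noise floor.

Before starting again, check that both differentiations show the effect, and compare absolute forces, since the stiff group had further to fall. Look at cell counts and spread area over time, and compare late displacements with those in cell-free regions. Shrinking or disappearing cells would suggest an adhesion or survival problem, while well-spread cells with clearly measurable but weaker beats would support your interpretation.

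In the next batch, follow the same cells at days 3, 10 and 21, paced at 1 Hz if they'll follow, and confirm both gel stiffnesses. If you feed with glucose, also keep some cells in glucose-free RPMI/B27 with 4 mM sodium DL-lactate from purification onwards. This doesn't help in every lab, so compare force and survival at both stiffnesses. A smaller drop at 30 kPa in lactate would suggest your effect depends partly on the medium.

Fix spare gels for alpha-actinin and your coating protein. Disordered sarcomeres on an intact coating would be good evidence, while a patchy coating means improving the coupling first. Treat each differentiation as one replicate, aiming for at least three or four.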